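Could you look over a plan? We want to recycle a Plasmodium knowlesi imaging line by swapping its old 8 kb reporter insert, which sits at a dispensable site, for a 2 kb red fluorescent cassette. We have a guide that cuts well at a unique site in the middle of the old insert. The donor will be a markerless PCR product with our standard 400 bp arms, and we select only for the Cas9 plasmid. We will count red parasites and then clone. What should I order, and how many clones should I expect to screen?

Each of your arms will sit about 4 kb from the cut, and at that distance arm length matters a great deal. Order primers for arms of at least 800 bp, and keep your single guide.

Your standard arms work well beside a cut, giving roughly three quarters edited parasites. At 5 kb, expect only about one in seven, with wide variation, whereas 800 bp arms bring that back to about half. The likely reason so much editing remains is that Plasmodium lacks canonical end joining. Cut parasites generally use the donor or die, so even infrequent repair can supply a large share of the survivors.

1. Take 800 bp or more from each side of the old insert. Confirm that both arms lie within 5 kb of the cut and that the new cassette lacks the guide target.
2. Fuse the arms to the cassette one at a time with nested primers. Your product will be about 3.6 kb. If later additions push it beyond about 6 kb, build it as a plasmid.
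3. Transfect, select, and allow two to three weeks to reach 1% parasitaemia.
4. After recovery, count red parasites as a fraction, p, of all parasites. Earlier fluorescence can come from unintegrated donor, and neither a junction band nor the speed of recovery tells you p.
5. Screen at least ln(0.05)/ln(1 − p) clones, rounded up, for a 95% chance of one positive. That is five if half are red, and 8 to 12 should leave spares.
6. Test each candidate for both junctions and for loss of the old insert, since the parental line commonly persists in the bulk culture.

These expectations rest on thin evidence and may shift with the guide and locus, so let your own count decide the size of the screen.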